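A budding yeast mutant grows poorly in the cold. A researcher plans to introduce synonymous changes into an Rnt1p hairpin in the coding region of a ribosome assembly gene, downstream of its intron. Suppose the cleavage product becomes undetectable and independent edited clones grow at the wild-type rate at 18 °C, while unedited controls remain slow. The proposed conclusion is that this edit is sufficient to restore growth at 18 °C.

**When can a synonymous hairpin allele mislead?** The danger comes when weak rescue is taken to mean that cleavage hardly matters. In budding yeast BDF2, such an edit leaves no detectable cleavage product but creates a 3′ splice site that cells use. It also rescues cells lacking BDF1 in 0.6 M NaCl less than a four-codon deletion. For that reason, an element downstream of a usable 5′ splice site normally calls for a small in-frame deletion beside the substitution when the pathway's importance is being judged.

**Does that concern affect this conclusion?** It does not. Growth returns all the way to the wild-type rate, so there is no shortfall to misread. The claim is also only that the edit suffices in this condition, which the growth comparison tests directly. It would remain true even if the edit had additional effects on the RNA.

**What should the researcher do next?** No deletion strain is needed for this claim. She should present the edited, unedited and wild-type growth rates and state that the edit is sufficient for rescue at 18 °C.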